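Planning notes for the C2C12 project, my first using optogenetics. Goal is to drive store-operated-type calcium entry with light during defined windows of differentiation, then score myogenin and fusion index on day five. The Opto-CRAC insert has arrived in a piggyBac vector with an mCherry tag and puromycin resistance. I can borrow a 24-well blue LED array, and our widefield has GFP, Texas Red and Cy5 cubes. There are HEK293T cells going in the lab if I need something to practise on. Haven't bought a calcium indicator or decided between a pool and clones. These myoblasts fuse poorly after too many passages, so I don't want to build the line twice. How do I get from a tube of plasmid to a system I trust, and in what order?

Prove the construct in HEK293T first, then build one C2C12 pool, since cloning costs passages and clones differ in fusion. Before that, bank early myoblasts, run a puromycin kill curve (0.5 to 4 µg/mL) and get the separate piggyBac transposase plasmid.

Buy Calbryte 630 AM only if you can separate it from mCherry. My first choice is a far-red dye such as CaSiR-1 AM on Cy5. GFP excitation activates Opto-CRAC, though that makes Fluo-4 a workable fallback, with the first frame as baseline. In HEK293T, you want repeatable, reversible rises that a CRAC inhibitor blocks.

Before building the line, transiently transfect spare C2C12 and plot response against mCherry, including dim cells. STIM1 actuators rely on endogenous Orai, and in some cell types higher expression gives smaller responses even when HEK293T looks fine. If yours do, aim for lower expression, or co-express Orai1 and check that it doesn't itself alter differentiation.

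Next transfect early C2C12 at about 3:1 transposon to transposase, alongside an mCherry-only control, and select from 48 hours. Keep cells shielded from light and below 70% confluence, and freeze them immediately after selection. If responses are patchy, sort for the mCherry range that responds best, remembering that bright cells also tend to leak.

Before experimenting, confirm parental-like fusion in darkness and light responses on days zero, two and five. Then calibrate the array, starting near 1 mW/cm² for ten seconds each minute, checking calcium, medium temperature and spill between wells.

The real experiment gets both lines, lit and dark, with medium changes under red light. An extra plate fixed on day two will catch early myogenin shifts.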